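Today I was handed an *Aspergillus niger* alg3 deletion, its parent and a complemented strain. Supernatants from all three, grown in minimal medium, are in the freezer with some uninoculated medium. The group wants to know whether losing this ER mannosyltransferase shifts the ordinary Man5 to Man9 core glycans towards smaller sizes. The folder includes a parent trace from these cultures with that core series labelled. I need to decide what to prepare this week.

I should use the frozen supernatants and run the ordinary comparison. Minimal medium suits this question and contributes no foreign glycans.

I would hesitate if I were seeking a product that the parent might not make under these conditions. Och1-dependent glycans in *A. fumigatus* are like that. They appear in Sabouraud broth but are undetectable in minimal medium, where parent and mutant consequently look alike. Such a job calls for parallel media and a constitutively expressed copy to tell an idle pathway from an inactive enzyme.

My targets, though, are the cores, and the trace shows that the parent made them in these very cultures. Any change caused by the deletion has a visible baseline, so regrowing everything in broth would add work without helping.

I will release glycans from total secreted protein, process the blank alongside, and run Man5GlcNAc2 to Man9GlcNAc2 standards, also inspecting below Man5. Then I will see whether the mutant shifts and complementation reverses it. I will confirm compositions by mass spectrometry, since migration alone cannot establish them.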